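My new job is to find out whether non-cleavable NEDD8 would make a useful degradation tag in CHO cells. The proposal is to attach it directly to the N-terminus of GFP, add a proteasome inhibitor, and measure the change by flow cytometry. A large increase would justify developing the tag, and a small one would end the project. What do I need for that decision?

A quick verdict from a small shift could throw away a good tag. In mouse EL4 cells, this direct fusion builds up under proteasome inhibition while fluorescence barely moves, because the added protein is roughly fivefold dimmer than expected. I don't know whether hamster cells do the same, so I have to measure it.

I'll build the construct with SIINFEKL separating NEDD8 from GFP. In EL4, that spacer greatly improves the fluorescence response to a ubiquitination block and preserves rapid degradation.

For calibration in CHO, I also need a destabilized GFP known to fluoresce and to depend on ubiquitination for turnover. Both reporters get 3 h with DMSO or 10 µM MLN7243. Half of each harvest goes to the cytometer and half to a GFP blot exposed within its linear range. Then I calculate the fluorescence increase over the protein increase. Comparable ratios, with intact fusion building up, let me use flow. If mine is several times lower, or mostly cleaved, I stay with blots and redesign the junction.

Either way, I won't drop the tag until I have blotted the proteasome inhibitor samples.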